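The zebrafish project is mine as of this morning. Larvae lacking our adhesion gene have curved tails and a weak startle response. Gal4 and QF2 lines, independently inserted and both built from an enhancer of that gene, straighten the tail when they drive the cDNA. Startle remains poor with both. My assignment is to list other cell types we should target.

A list drawn up now could send us chasing cells we already reach. The added enhancer might itself weaken startle while allowing tail rescue, and both lines would inherit that effect. I know of this only from one fly enhancer, so I'll check directly. I'll compare startle in otherwise normal larvae carrying each driver alone, at rescue copy number, with nontransgenic siblings. If carriers respond poorly, I'll replace the driver with a harmless one from an unrelated locus covering the same cells and repeat the rescue. If they respond normally, I'll start the list.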